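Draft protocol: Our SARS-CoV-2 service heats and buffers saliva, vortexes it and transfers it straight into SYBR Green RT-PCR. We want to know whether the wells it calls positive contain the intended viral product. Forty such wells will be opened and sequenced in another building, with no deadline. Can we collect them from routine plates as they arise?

Comments: Amplicon contamination is the obvious worry, but the separate building addresses it.

Less obviously, crude material enters the reaction, where it can stifle detection. Freshly mixed saliva can read late or negative, probably owing to particulates. Five minutes' settling and drawing only supernatant can help, though viral signal may still vanish with RNase P intact. Experience is inconsistent, so any laboratory assessing its negatives should compare both handlings.

Your question, however, concerns only wells already called positive. Suppression may make these accumulate more slowly, but it cannot change what sequencing finds in them. Routine plates are exactly the right source.

1. Prepare and run the samples as drafted.
2. Take forty consecutive positive wells, carrying the plates sealed.
3. Sequence each product.
4. Report the proportion matching the target, as a statement about positive calls only.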